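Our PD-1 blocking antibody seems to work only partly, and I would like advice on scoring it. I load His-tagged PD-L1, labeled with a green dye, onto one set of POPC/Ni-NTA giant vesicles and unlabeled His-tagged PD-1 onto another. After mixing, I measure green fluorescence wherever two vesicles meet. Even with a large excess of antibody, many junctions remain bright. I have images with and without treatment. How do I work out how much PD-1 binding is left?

Start with a well containing only PD-L1 vesicles, coated exactly as before. PD-L1 can draw these vesicles together and collect between them unaided, as refolded, labeled class I peptide-MHC can. An antibody against PD-1 would leave such junctions intact, so your block could already be complete.

For each junction, calculate R = I(junction) / [I(free vesicle 1) + I(free vesicle 2)] using mean intensities minus background. Two membranes simply lying together give 1, as a lipid probe should confirm. Anything reliably higher in the PD-L1-only well is receptor-independent. Use CD2 alone and CD2 mixed with CD58 vesicles as your negative and positive references, and average over no fewer than three preparations.

Next, add a red lipid dye to the PD-1 population and repeat the treatment. Judge the antibody by the frequency and enrichment of green–red junctions, keeping green–green ones in their own column.

This behavior has been described by just one laboratory, so let your own receptor-free well tell you how much it matters for your protein.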